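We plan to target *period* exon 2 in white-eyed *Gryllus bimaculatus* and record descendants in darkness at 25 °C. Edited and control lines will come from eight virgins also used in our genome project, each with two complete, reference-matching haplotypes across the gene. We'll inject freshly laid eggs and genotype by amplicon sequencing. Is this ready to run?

Whenever a marker strain serves as the normal background, I ask what else it has inherited, since an old lesion can be confused with a new manipulation. White-eyed crickets can carry a large *period* deletion that takes out exon 2. Homozygotes resemble knockouts, while carriers pass target-site sequencing on the strength of their one good allele. Their descendants can then blur the difference between controls and mutants.

For that to happen, a founder has to bring in a deleted chromosome. A reference genome from other members of the strain wouldn't exclude this, but your haplotypes belong to the breeders themselves and establish both sequence and copy number. Every founder has two intact copies, so go ahead without further screening.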